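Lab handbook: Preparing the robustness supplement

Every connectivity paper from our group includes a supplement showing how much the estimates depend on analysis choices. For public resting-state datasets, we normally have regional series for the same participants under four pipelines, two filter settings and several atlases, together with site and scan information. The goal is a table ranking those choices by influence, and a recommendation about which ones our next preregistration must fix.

1. **Compare the files before fitting anything.** For each participant, pipeline and atlas, calculate the maximum absolute difference between filter variants. Zero means that two cells of your design hold the same data. This applies to NIAK in ABIDE, whose "filtered" series repeat its unfiltered ones, although the other three pipelines are properly band-passed. A model built from filenames would make NIAK look impressively insensitive to filtering.

2. **Classify each variant by its spectrum.** Use the site's repetition time and look for a marked fall beyond the upper cutoff, usually 0.1 Hz. Equality cannot tell you which state duplicates share, and drift removal can imitate the lower cutoff.

3. **Repair the design.** Generate all filtered variants from confirmed unfiltered series with one script, so that the factor means the same thing everywhere. Alternatively, restrict the pipeline comparison to unfiltered data.

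4. **Measure what the repair changed.** Take z = arctanh(r) and compute within-participant pipeline gaps for each network before and after matching. Their difference estimates the mismatch's share. Expect a few hundredths in z, too little to explain a large gap. This guide comes from a single release, so your own measurement takes priority.

5. **Fit the model for the table.** Model each edge with pipeline, filter, atlas and their interactions, adding random intercepts for site and participant within site. Refit without any suspect pipeline. Duplicates left in the data dilute the filter effect and create a false pipeline-by-filter interaction, which can distort the ranking.

6. **Confirm that networks are distinguishable.** Subtract mean between-network from mean within-network correlation, one atlas at a time, because the atlas strongly affects this contrast. Values near zero call for checking region ordering and alignment.

7. **Put verified mismatches at the top of the supplement.** State their contribution and the surviving gap. Call motion regression, scrubbing, slice timing, smoothing and registration untested unless you varied them singly. Name the release, because the same software may behave correctly elsewhere.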